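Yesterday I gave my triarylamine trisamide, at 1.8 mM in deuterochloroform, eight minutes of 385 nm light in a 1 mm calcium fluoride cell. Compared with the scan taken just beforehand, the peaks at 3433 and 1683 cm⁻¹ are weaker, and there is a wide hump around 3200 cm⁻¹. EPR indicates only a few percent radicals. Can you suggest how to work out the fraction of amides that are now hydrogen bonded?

You can obtain only a ceiling. Those few radicals can change the spectra of several times as many molecules, probably through mixed-valence aggregates, so you cannot simply subtract them. Your hump fits these species. That assignment is tentative, so look for 1566 cm⁻¹ growing alongside it and the EPR signal.

Divide each 3433 cm⁻¹ area by that expected for entirely free neutral molecules, and subtract from one. Quote yesterday's dark result as an estimate and the irradiated result as "at most". Claim assembly only if 3290 and 1655 cm⁻¹ outgrow a matched dark sample and prompt scattering agrees.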